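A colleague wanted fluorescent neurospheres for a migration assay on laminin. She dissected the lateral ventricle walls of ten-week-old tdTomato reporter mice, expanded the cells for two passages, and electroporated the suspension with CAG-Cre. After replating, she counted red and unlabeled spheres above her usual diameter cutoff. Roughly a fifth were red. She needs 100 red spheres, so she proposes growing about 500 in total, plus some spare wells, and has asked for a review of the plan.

Her plan is sound, and she should scale up as proposed.

Electroporation fails to give labeled spheres when the plasmid is delivered from the lateral ventricle of a living adult mouse. That route mostly reaches the ependymal layer and essentially misses the sphere-forming lineage. The labeled cells then produce only transient clusters of 5-10 cells, and tamoxifen induction in GFAP-CreERT2 reporter mice is the better choice.

She, however, applied the pulses to a suspension of cells that had already been expanded for two passages. Sphere-forming cells were directly exposed to the DNA, with no tissue anatomy to determine which ones it reached. Her question concerns behavior in culture, for which direct transfection is appropriate. She also measured the labeled fraction among full-sized spheres, which are the very things she needs more of.

The ordinary calculation therefore holds. Dividing 100 red spheres by 0.2 gives 500 total spheres, and the spare wells allow for handling losses and variation between transfections. She can pick the red spheres and plate them on laminin.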